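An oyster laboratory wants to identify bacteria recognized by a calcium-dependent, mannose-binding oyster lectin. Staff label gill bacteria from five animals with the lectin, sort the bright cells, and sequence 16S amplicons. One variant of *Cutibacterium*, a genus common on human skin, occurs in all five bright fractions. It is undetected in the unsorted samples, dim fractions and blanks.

1. What enrichment score should this variant receive?

It should receive none. Its starting abundance is unknown, and a substitute value would dictate the answer.

2. Why would discarding it be premature?

It recurs specifically among bright cells. Sorting can reveal previously undetectable binders, whether they came from gills or fingers.

3. What should the staff do next?

They should stain a matching pure culture and check that mannose and 10 mM EGTA each reduce the signal. That would demonstrate specific binding, while leaving open whether the organism lives in oysters.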